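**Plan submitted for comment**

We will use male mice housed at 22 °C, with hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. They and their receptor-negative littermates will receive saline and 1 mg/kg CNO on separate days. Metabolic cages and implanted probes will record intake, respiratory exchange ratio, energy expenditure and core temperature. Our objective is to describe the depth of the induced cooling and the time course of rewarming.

**Review**

The dose deserves a moment's thought, because around 1 mg/kg this preparation shows reduced expenditure and body temperature. That creates trouble when the intended claim concerns a specific effect on feeding or fuel use, since the general suppression may contribute to those readings. Such projects should titrate down to an effective dose that leaves both measures intact.

Your stated objective, however, is the cooling and the recovery from it. You need a dose that produces the response, and dropping to 0.03 mg/kg would be expected to leave you with no detectable cooling to describe. The choice holds whether the neurons induce a torpor-like state or first reduce eating and activity, with temperature following. Depth and time course can be measured in either case.

The controls are also suitable. Comparable cooling in the littermates would point to CNO itself, whereas cooling restricted to receptor-bearing mice would point to the targeted cells. Intake and respiratory exchange ratio can be presented as part of the overall response. Proceed at 1 mg/kg as written.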